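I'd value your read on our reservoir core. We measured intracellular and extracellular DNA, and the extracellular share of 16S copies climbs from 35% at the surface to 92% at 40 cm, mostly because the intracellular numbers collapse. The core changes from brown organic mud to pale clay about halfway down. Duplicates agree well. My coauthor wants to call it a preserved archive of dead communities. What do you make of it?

I wouldn't call it an archive yet. The share rises mainly because the intracellular count falls, which doesn't show that extracellular DNA is being preserved. My first suspicion is that the clay is affecting the separation, and agreeing duplicates can't exclude that because both would share the bias.

I'd consider three explanations, in this order:

- Cell recovery drops in the clay. Cells stay attached and are discarded with the pellet, or, if the solids go into the bead tube, the clay may bind released DNA or shield cells. That can cost more DNA than the attached cells contribute, even at normal kit loads. Repeated detachment washes and a phosphate-rich lysis buffer should help, and so may lysing the cells without the solids.
- There really are fewer cells. Abundance normally falls with depth, and the clay may be a carbon-poor deposit, perhaps predating the reservoir, that never held many.
- Old DNA is preserved on the clay. That is plausible, but extracellular DNA can also come from recent turnover or cells broken during freezing and washing.

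Start by plotting both pools as copies per gram of dry sediment against depth. A step at the colour change points to the material, through either recovery or depositional history, while a smooth decline through it favours burial.

Then take a few depths on each side of the boundary and add known amounts of intact cells and a distinguishable free DNA before separation. Measure both spikes in both fractions, which reveals losses and cell breakage. Leaving the solids out doesn't help in every material, so test it in both mud and clay. Settle the solids at 500×g for 10 minutes, pellet cells from the supernatant at 10,000×g for 30 minutes, and extract the cells alone, the solids alone and both together. If the combination yields less than the cells alone, extract the two separately. Added cells detach more easily than native ones, so also compare native 16S yields, including from whole sediment. Check inhibition with a tenfold dilution, and compare the deep samples with blanks. If recovery stays poor, report total copies and treat the split as operational.

If the pattern survives, sequence both fractions and date the core. An archive should contain taxa that couldn't have lived there, such as planktonic cyanobacteria, changing in step with the reservoir's history. For now, I'd write that "the extracellular share of recovered 16S copies increased with depth, mainly reflecting a decline in the intracellular fraction."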